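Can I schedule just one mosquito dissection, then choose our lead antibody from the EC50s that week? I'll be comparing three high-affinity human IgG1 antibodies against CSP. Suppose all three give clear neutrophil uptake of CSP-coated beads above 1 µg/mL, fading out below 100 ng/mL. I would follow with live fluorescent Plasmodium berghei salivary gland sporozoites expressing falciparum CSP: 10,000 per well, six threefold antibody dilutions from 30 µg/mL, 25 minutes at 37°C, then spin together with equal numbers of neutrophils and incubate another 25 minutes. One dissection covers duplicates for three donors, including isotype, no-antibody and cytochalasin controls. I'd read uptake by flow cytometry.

Six threefold dilutions from 30 µg/mL end at about 120 ng/mL. On beads, the response would be clear above 1 µg/mL and fading near the bottom of that series, so the range appears suitable. That holds only if live sporozoites respond at roughly the same concentrations as beads.

Suppose all three antibodies give strong, similar uptake. They might be equally potent, but they might equally be saturating throughout. A sporozoite is densely covered in CSP, whose repeats allow many antibodies to bind with high avidity, whereas a bead presents whatever density and orientation the coupling produced. The lowest dose is still about 0.8 nM, potentially ample for a high-affinity IgG given 25 minutes with only 10,000 parasites. Spinning the cells together further favours uptake. The midpoints could therefore lie below every concentration tested, leaving fitted EC50s that are mostly extrapolation. The no-antibody wells would fix the baseline without locating the rise.

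Weak or irregular uptake would also be ambiguous. Live parasites shed cross-linked CSP, so high concentrations might flatten or depress the response, and a series confined to those concentrations could make a potent antibody look poor. Other explanations are already addressed. The isotype and no-antibody wells measure background uptake, cytochalasin estimates surface attachment, and testing every antibody with each donor keeps donor differences from masquerading as potency.

The main risk is thus a range borrowed from a different target, with no parasites left to correct it. More bead work cannot establish the size or direction of the shift. Spreading the same six points much further would probably catch the transition, but would leave too few points on it to separate similar antibodies reliably.

Two dissections should be scheduled. The first can be small, testing all three antibodies with one donor and the existing controls in tenfold steps from 30 µg/mL to 0.3 ng/mL. If the transitions fall within the drafted range, the three-donor experiment can proceed unchanged. Otherwise, its dilutions should be recentred on them. The choice of lead should wait for that second run.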